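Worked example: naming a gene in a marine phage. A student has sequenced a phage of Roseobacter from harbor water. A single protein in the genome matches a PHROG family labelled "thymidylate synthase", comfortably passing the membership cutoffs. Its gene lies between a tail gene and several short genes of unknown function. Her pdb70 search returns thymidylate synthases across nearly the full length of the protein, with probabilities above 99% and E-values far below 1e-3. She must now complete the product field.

The student should write "thymidylate synthase" and note that the assignment is computational.

A family name deserves to be replaced when independent evidence converges on a different function. This can happen despite a superb match, since the E-value says nothing about whether the family was named correctly. The warning pattern is a normally single role filled twice, with one claimant's structure and neighbors both suggesting another job. The September 2021 small terminase label on phrog_800 shows this pattern in Kuttervirus, where a deoxynucleoside kinase is the likelier identity.

In the harbor phage, the structural search supports the family name along almost the entire protein. There is no competing function to weigh and no duplicate to explain. The nearby tail gene does not change the conclusion. Phage genomes are mosaics of exchanged segments, and an unexpected location is insufficient grounds for rejecting a label.

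She therefore transfers the name in the ordinary way, records the release and both matches, and describes the protein as likely to help supply thymidine nucleotides for DNA replication.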